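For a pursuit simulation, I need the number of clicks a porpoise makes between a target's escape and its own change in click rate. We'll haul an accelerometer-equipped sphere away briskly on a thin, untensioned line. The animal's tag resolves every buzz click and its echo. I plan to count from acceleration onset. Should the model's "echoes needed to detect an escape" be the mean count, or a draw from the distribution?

Missed faint clicks would be most people's objection, but your tag resolves them all. Consider instead whether everything in your counting window carries news. If a window opens when machinery engages, it can include observations made before there was anything new to observe.

While your line tensions and swivels the sphere, the echoes barely change and probably reveal no escape. That can take about 100 ms, or 40 clicks at buzz spacing. Your simulated porpoise could wait twice as many clicks as it should, and the spread would partly describe your line.

Fix the count before summarising it. Construct each trial's echogram from the tag, and count from the bottom of the V, where falling range becomes rising range. Use the accelerometer to grade pull strength, since harder pulls tend to bring large responses earlier. Then draw from the corrected counts for pulls resembling the escapes you simulate, but call the parameter "clicks before responding", since it includes neural and motor delay as well as detection.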